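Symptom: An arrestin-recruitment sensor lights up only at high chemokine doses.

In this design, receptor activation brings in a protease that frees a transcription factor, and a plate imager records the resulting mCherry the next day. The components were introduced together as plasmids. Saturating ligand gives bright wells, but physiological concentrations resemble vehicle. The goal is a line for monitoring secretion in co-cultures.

Possible cause: Transient expression can mask sensitivity by upwards of a hundredfold, probably because copy numbers differ between cells. Do not count on rebalancing the plasmids to cure it.

Remedy: Integrate at least the receptor with a selectable transposon, select for around ten days, and supply any remaining components. Run a full 24-hour ligand series on this pool and on transient cells, then compare fitted EC50 values, since the benefit is unproven for this design. Consider an amplifier only when stable cells still cannot resolve physiological concentrations from vehicle.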